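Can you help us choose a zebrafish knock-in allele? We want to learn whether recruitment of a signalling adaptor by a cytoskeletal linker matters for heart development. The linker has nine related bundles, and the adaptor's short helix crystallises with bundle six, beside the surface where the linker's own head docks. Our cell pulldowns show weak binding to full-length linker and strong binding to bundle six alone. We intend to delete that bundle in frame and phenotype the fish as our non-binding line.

I would mutate the adaptor's helix instead, because your proposed line might recruit more adaptor than wild-type. The weak full-length signal suggests masking, and deleting a bundle beside the head contact could expose related sites. Below saturation, recovery roughly follows the sum of accessible fraction divided by Kd for every site, so those gains could exceed the loss. A heart defect might then reflect excess recruitment or an activated linker. Destabilising bundle six with a point mutation carries the same risk.

This outcome is uncertain, so check in cells before editing fish. Replace the helix's most buried hydrophobic residues with alanine. Test normal and mutant adaptor against wild-type linker, the deletion and tag alone in at least three pulldowns, normalised to captured bait. Also test the other bundles as short fragments.

If the deletion retains or gains binding and other bundles bind, there are additional sites, and the deletion cannot serve as your non-binding allele. If the helix mutant expresses normally and loses binding to both linkers, knock in that change.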